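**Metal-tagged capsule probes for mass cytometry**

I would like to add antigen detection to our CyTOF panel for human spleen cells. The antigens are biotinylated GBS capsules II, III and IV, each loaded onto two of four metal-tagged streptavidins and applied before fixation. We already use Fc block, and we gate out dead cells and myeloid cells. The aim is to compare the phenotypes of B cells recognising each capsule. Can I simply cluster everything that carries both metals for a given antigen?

**Best answer**

Those clusters could partly describe cells that merely bind sialic acid. GBS capsules display it in α2,3 linkage, and some B cells seem to capture it with Siglecs. Both metal versions carry the same sugar, so requiring the two together does not reject these cells. Neither does a myeloid gate or an empty streptavidin.

After surface staining and washing, incubate the unfixed cells with untagged anti-Siglec-9 at 10 µg/mL. Try 15–20 minutes on ice, although this timing has not been optimised. Without washing, add biotin-quenched multimers for 30 minutes on ice, titrating from about 2.5 µg/mL. Then wash and fix.

Give every capsule a unique metal pair, and cluster only cells positive for that pair and negative for the other two metals. An unassigned pair shows your background.

The blocker has little published support, and that comes from fluorescence work, so process a sample with and without it. You should see fewer cells binding several capsules, while single-capsule populations hold steady. Analyse the remaining multiple binders separately, as their antibodies may really cross-react.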